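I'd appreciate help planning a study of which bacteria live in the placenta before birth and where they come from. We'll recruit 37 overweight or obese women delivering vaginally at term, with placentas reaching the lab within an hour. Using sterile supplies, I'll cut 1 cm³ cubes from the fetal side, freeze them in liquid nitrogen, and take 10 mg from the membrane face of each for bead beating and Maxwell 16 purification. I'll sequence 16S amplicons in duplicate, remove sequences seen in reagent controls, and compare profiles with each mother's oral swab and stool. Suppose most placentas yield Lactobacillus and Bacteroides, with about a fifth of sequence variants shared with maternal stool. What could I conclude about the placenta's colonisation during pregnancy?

Consider what each placenta touches before you receive it. It passes through a vagina typically rich in Lactobacillus, then over a perineum often soiled with stool, which is rich in Bacteroides. The fetal surface commonly emerges first and outermost, and that membrane face is exactly what you are sampling.

For this to distort your profiles, the bacteria picked up would only need to rival those already present. A healthy placenta contains very little bacterial DNA, if any, while vaginal fluid and stool carry very roughly 10⁸ and 10¹¹ cells per gram, so an invisible smear could dominate a 10 mg sample. Sterile tools and prompt freezing cannot remove it, and duplicates will reproduce it. Your reagent controls address kit contamination, but they never pass through the birth canal. Sharing a fifth of variants with stool is also what transfer at delivery could produce, even if each placenta matches its own mother best.

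You could therefore conclude only that delivered placentas carry bacterial DNA, most likely acquired during birth. The result would not establish colonisation during pregnancy or a route from the gut. To address that, recruit women having caesareans before labour with intact membranes, remove the surfaces aseptically, and sample interior tissue. Collect vaginal, rectal, skin and placental surface swabs alongside theatre and extraction blanks, and keep some vaginal deliveries for comparison. Measure absolute load by 16S qPCR, and confirm any excess over blanks by in situ hybridisation or culture. I would expect most of the Lactobacillus and Bacteroides signal to disappear.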